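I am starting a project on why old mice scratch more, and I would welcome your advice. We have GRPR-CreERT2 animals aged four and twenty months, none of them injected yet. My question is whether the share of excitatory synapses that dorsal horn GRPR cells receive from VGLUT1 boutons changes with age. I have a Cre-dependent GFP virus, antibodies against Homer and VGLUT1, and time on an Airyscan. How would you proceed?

Most people would divide VGLUT1-apposed Homer puncta by all Homer puncta, but on GRPR cells that leaves out many synapses because they stain too faintly. Neither bright neighbours nor normal Homer1 transcript levels protect you. If the omitted synapses favour particular inputs, your fraction could err in either direction.

Instead, deliver Cre-dependent PSD95-tagRFP virus together with your GFP vector. Induce with tamoxifen on day four or five and fix at roughly day 18. Stain GFP in green and VGLUT1 in far red.

On doubly labelled dendrites, select tagRFP puncta with VGLUT1 hidden. Take one per 3 µm grid square by a fixed rule, gathering at least 100 per region from several regions and sections per mouse. Cover the full dendritic depth, since sampling only VGLUT1-rich territory inflates the overall share. Then reveal VGLUT1 and divide apposed puncta by sampled puncta.

Do not assume equal labelling in old tissue. At each age, check that most spines contain a punctum, that puncta face glutamatergic boutons, and that spine density matches GFP-only controls, because added PSD95 can alter synapses.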